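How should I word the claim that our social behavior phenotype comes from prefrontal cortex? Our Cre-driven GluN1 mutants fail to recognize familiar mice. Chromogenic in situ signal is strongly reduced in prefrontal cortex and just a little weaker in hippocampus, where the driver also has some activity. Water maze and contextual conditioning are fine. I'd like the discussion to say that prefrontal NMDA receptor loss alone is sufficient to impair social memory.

Your hippocampal signal is a little weaker in a place where Cre is active. That could reflect substantial mosaic deletion, which would undercut "alone." Chromogenic staining is nonlinear, and expressing cells probably obscure negative neighbors while supporting your control tasks. Around half the neurons could lack NMDA currents. Support for that magnitude is slim, so measure it in your line.

At testing age, sample reporter-labeled hippocampal subfields in several mutants and floxed controls. Sample superficial and deep prefrontal layers separately too. Record spontaneous events near −77 mV in magnesium-free solution with 15 µM glycine and GABA blockers. Call a neuron positive if slow events withstand 20 µM NBQX and are abolished by 50 µM D-AP5. Call it negative if it shows only clear fast events that NBQX removes. Controls should be virtually all positive. Report each negative fraction with an exact binomial interval, accounting for clustering by mouse.

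If you cannot record, drop the sufficiency claim. Say that many hippocampal neurons may lack functional receptors and that this was untested, and describe the normal tasks as preserved performance.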